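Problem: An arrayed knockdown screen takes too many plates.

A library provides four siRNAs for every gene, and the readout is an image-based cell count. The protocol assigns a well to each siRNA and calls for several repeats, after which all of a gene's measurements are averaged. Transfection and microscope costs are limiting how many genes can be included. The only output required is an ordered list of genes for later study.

Pool each gene's four siRNAs, screen the pools twice, and devote any further wells to new sequences. A pool can score a gene at least as reproducibly as the mean of its four members while occupying a quarter of the wells.

Cause: The dominant error belongs to the sequence. Repeats of one siRNA tend to agree well, whereas different siRNAs against one gene often barely agree. Extra repeats therefore measure the same bias more precisely, and averaging four separate wells may suppress it no better than mixing the reagents does.

Procedure:

1. Combine the four in equal shares at the total concentration normally used for one, such as 20 nM.
2. Perform two independent replicates, using their agreement for quality control.
3. Transform every count as y = log2(count + 1).
4. Find the median and median absolute deviation of y across each plate's library wells, then compute z = (y − median)/(1.4826 × median absolute deviation). Most genes on the plate must have little effect for this to work.
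5. Order the genes by the mean of their two z values.
6. Work down from the strongest candidates with different siRNAs. Matching duplicates do not validate a gene, because a pool's off-target effects repeat too. Use individual wells for this validation and for any seed analysis.

Verification: The support comes from one cell line and one pooled product, and some other work favors singles. It concerns agreement between libraries rather than true hits, and does not cover median or seed-corrected scoring. To check locally, screen a subset in both formats with equal replication. Correlate each set of gene scores with the average of independent siRNAs from another vendor, expecting low values, and bootstrap over genes to assess the difference. Return to singles only if they clearly win.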